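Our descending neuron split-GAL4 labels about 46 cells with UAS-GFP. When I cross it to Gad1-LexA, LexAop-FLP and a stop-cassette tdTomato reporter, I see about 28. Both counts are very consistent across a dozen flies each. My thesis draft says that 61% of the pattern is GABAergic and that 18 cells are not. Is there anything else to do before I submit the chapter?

Hold back both numbers. They assume that the 28 lie among the 46, yet a different genotype and reporter can reproducibly label many outside cells.

Stain the parent GFP flies for GABA, then divide double-positive cells by all GFP cells in each animal. Take the remainder from those specimens too.

Also count the cholinergic and glutamatergic intersections under matched conditions. If all three together clearly exceed 46, you have overlap, outside cells or both, although a match would not prove nesting. Meanwhile, report each count separately with its genotype, spread and sample size.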